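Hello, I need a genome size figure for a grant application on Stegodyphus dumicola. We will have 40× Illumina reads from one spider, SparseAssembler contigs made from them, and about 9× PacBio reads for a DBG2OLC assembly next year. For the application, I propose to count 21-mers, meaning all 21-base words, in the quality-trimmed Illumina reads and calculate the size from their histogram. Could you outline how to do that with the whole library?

Your proposal is right, and the whole library is the correct input. In this spider, a DBG2OLC assembly from shallow PacBio reads comes out longer and more contiguous when its anchoring contigs are filtered by depth and length. Your figure comes straight from words counted in reads, however, and no anchor enters that calculation. Repeats are part of the genome's size, so their reads belong in the count.

Here is the plan.

1. Trim adapters and poor-quality bases, and retain every read that passes.
2. Count canonical 21-mers with Jellyfish or KMC, so that both strands are counted together. Set the maximum count high enough to include abundant repeats.
3. Export the histogram, and locate the trough after the low-count error peak and then the main homozygous peak.
4. Above the trough, multiply each count by the number of distinct 21-mers with that count, and add the products.
5. Divide that sum by the depth of the homozygous peak.

Put the result in your application as the estimated haploid genome size.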